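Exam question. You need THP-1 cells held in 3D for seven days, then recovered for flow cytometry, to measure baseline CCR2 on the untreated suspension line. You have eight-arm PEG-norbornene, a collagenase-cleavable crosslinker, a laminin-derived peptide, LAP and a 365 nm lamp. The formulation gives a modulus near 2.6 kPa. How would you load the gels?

Model answer. Recovery from a covalent network is no obstacle, because collagenase cuts this crosslinker. Curing around living cells does raise the question of whether they are in a state that tolerates it, since differentiation can alter their resilience. THP-1 macrophages raised on plastic sometimes survive poorly, possibly through radical damage. Reports are inconsistent, so those wanting macrophages should check viability, and preferably give 200 nM PMA for 72 hours after embedding.

That difficulty requires prior differentiation, and these cells are untreated monocytes, which tolerate this soft formulation well. Load them in the ordinary way: suspend at 5 million/mL in precursor with 2 mM LAP, cast 20–40 µL gels, and illuminate at 10 mW/cm² for two minutes.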